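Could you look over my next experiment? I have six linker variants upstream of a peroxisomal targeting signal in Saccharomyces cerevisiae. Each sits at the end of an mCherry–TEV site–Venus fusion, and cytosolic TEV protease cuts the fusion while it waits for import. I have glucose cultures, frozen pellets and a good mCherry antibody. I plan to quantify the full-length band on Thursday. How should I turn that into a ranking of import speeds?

Rank the linkers by live confocal imaging of mCherry, and use Thursday's blot only to confirm protease activity. Peroxisomes accept folded complexes, so TEV probably rides in and destroys full-length reporter that was successfully imported. That route is inferred, but mCherry freed inside stays inside regardless.

At matched protease levels, outline peroxisomes using Venus, subtract background, and calculate B, the ratio of mean peroxisomal to mean cytosolic mCherry brightness. Convert it to an imported fraction, f = Bv/(Bv + 1 − v), taking peroxisomes' share of cell volume as v ≈ 0.0085. The highest f marks your fastest linker.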